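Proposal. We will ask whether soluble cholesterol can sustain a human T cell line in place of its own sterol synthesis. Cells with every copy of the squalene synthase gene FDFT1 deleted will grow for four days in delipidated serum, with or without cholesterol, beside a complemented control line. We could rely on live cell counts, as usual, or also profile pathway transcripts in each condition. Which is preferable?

Review. An unrelated defect in the clone would be the obvious objection, but the complemented line controls for it. I also considered that restoring a function with a blocked pathway's product demonstrates a bypass only if the block holds. This matters with 25-hydroxycholesterol: in activated human CD4+ T cells, soluble cholesterol restores the SREBP-2 target transcripts that it represses, by an unknown route. A rescue from that inhibitor cannot be read as a bypass without measuring those genes.

Such confusion requires a block that can be lifted. Yours is a missing gene, and no change in transcription can bring back squalene synthase. If the supplemented knockout cells keep growing, they do so without making sterols from scratch. Transcript profiles would not change that conclusion, so go ahead with the counts.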